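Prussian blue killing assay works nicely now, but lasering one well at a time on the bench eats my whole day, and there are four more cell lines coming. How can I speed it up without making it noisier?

I'd automate the moving first. Put the plate on a motorised XY stage, or a cheap CNC or 3D printer frame, under your existing laser, and script the positions and dwell times. The beam stays the same, so your results remain comparable, and an interlocked enclosure lets you do other work while it runs.

To keep the noise down:

- Hold the plate at a consistent temperature and use 20 mM HEPES. If you move to 37 °C, your bench power may kill even particle-free cells, since they start closer to damaging temperatures. Titrate each line without particles from about a tenth of that power, and choose a setting that keeps them all above 90% viability.
- Use several partly filled plates so each spends only about 30 minutes outside the incubator.
- Leave a well between targets, randomise the order and include your established line as a reference.

You can also cut the well count. Find each line's range with three or four doses, then concentrate replicates around the midpoint, keeping laser-only and particle-only controls for every line.

If total run time is the real limit, an LED array near your laser wavelength can treat many wells at once, and Prussian blue's broad absorption suits that. Check that it reaches your irradiance and is uniform within about 10%, then recalibrate, since neighbouring wells warm each other. Expanding your beam works too, but four times the area needs four times the power. Avoid simply shortening exposures at higher power, which changes the thermal dose.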